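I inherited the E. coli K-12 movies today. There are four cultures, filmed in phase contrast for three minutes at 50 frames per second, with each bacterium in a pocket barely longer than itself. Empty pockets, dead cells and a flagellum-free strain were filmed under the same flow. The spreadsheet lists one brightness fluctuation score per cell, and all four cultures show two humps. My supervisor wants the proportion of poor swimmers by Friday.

What would put a cell in the lower hump? It might be weak, or it might be a good swimmer caught in a long lull, perhaps because the walls hinder bundling. Fitting the humps would count both, and all four cultures would share that error.

So I need time courses. I'll slide a 5-second window along each pocket's mean intensity and calculate M = SD(window)/SD(empty pocket). After pooling with equal weight per cell, I'll fit two Gaussians, provided two modes remain, and cut where their weighted densities cross. The deciding check is whether individual cells visit both levels.

Each cell then gets q, its share of windows below the cut. I'll try above 0.9 for persistently slow and below 0.1 for persistently fast, with switchers between. Those limits are untested, so I'll vary them.

Friday's summary will give all three fractions over three minutes, with mean q separately as time spent slow. Slow cells resembling the flagellum-free strain stay in, with their number noted. I'll also truncate the movies. If the persistently slow fraction is still dropping at full length, I only have an upper bound.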